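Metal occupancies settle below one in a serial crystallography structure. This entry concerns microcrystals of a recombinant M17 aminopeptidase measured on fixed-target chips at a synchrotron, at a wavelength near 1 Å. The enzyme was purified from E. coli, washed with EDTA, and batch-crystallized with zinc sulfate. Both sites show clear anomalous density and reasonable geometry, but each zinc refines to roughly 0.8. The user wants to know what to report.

The usual response is to report partial occupancy or add more zinc. Yet a full manganese site modeled as zinc gives the same value and also shows anomalous density. Host manganese can persist through EDTA and zinc exposure, although its frequency is not established.

Wash some crystals into metal-free liquor and take a fluorescence spectrum. Manganese emits at 5.90 keV and zinc at 8.64 keV. Then measure at 0.98 and 1.305 Å to bracket the zinc edge, keeping Friedel mates apart. Because each microcrystal is exposed once, load all chips from one slurry. Calculate anomalous difference maps with model phases and matching resolution limits, calibrating against sulfur where visible.

At the longer wavelength, a zinc peak keeps about a fifth of its height, whereas a manganese peak gains about 60 percent. Anything between may be a mixture. Iron, cobalt, nickel, and copper also gain, so let fluorescence name the element. Only then refine each occupancy. Without these measurements, report the metal as provisional.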